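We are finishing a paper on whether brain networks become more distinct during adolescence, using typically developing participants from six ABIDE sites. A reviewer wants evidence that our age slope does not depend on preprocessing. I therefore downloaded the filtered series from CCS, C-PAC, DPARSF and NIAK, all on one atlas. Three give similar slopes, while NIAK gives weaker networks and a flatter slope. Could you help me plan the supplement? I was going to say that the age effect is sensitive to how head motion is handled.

Hold back the sentence about motion until you know that the four inputs were filtered alike. In ABIDE, NIAK's nominally filtered series are the same as its unfiltered series, while the other pipelines did apply the band-pass. Your robustness check may therefore change two things at once.

1. Collect both variants from all four pipelines for the same participants and atlas. Record each person's maximum absolute difference between variants. If it is zero, the option changed nothing. Check this in your own download, because the fault need not affect every release.

2. Calculate spectra using each of the six sites' repetition times. Judge filtering by strong attenuation above 0.1 Hz, since detrending alone can remove power below 0.01 Hz.

3. Build a matched set by running one 0.01–0.1 Hz filter over every pipeline's unfiltered series.

4. Take z = arctanh(r), and find within-person pipeline gaps for each network in the original and matched sets. The difference estimates the mismatch's contribution. A few hundredths in z is plausible, but evidence for that size is limited, so use your own estimate.

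5. If you model individual edges across the downloaded variants, include pipeline, filter and their interaction, with random intercepts for site and participant within site. Refit without NIAK, because duplicates dilute the filter effect and create a false interaction.

6. Calculate mean within-network minus mean between-network correlation. A missing filter should blur this contrast only slightly. If it stays near zero after matching, examine region order and alignment before interpreting its age slope.

7. Refit your age model for each pipeline on the matched set. These slopes answer the reviewer.

Open the supplement with the verified mismatch and how much it changed the gaps and slopes. Much of a large gap will probably persist. Describe motion regression, scrubbing, slice timing, smoothing and registration as untested explanations for it unless you vary them one at a time.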